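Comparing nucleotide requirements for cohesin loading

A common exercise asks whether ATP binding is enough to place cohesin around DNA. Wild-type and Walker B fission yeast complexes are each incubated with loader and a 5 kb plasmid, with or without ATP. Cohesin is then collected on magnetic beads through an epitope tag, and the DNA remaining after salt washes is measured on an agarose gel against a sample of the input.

The essential step is a long, warm incubation in high salt. Unable to hydrolyze ATP, the mutant stalls with DNA enclosed between the loader and Smc3. This intermediate withstands cold washes and releases DNA upon linearization, so it mimics loading and may account for the mutant's entire signal.

1. Stop the reactions in cold 750 mM NaCl buffer and capture at 4°C, omitting nucleotide from now on.
2. Wash cold, once at 750 mM and three times at 500 mM NaCl.
3. Divide the beads equally in 500 mM NaCl buffer. Keep one portion at 32°C for 60 minutes and the other on ice.
4. Collect the supernatants, wash in cold high salt, rinse in 100 mM NaCl and elute.

Calculate completed loading as 2 × warm-retained DNA ÷ input, and compare it with the no-ATP background. Report the iced portion separately as total salt-resistant entrapment. The difference includes both the intermediate and any loaded complexes lost on warming.

Verify that cohesin stays bound, released DNA is intact, and linearization frees the surviving DNA. One hour is workable but not a known optimum, so run a time course with each new preparation.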